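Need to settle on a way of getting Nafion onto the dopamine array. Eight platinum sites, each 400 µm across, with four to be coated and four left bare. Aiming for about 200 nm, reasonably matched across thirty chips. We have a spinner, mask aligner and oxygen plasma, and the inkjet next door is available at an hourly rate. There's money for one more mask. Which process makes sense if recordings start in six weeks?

I'd use the inkjet. Your 400 µm sites are comfortable targets, drop count controls the loading, and the bare platinum never touches Nafion. It also keeps developer and stripper away from the coating.

First check that the owners will accept Nafion. Dilute the stock to about 0.5 wt% in water and isopropanol, filter it, and add around 10% ethylene glycol if the nozzles dry or you get strong coffee rings. Print a spot about 450 µm across so that no platinum rim is exposed. At a dry density near 2 g/cm³, 200 nm needs about 64 ng, which is roughly 13 nL or 1,300 drops of 10 pL. Spread that over 10 to 20 passes with the stage near 40 °C.

Clean the chips briefly in oxygen plasma beforehand, and treat your test pieces identically because plasma increases spreading. Dry at 80 °C, under vacuum if you used glycol, then anneal at about 120 °C for ten minutes. Bake all thirty together, since thermal history changes permeability.

Spend the first two weeks calibrating by profilometry and comparing dopamine and ascorbate responses on coated and bare sites. You want strong ascorbate rejection with an acceptable dopamine response time. Print the batch in week three from one ink, with witness spots at the start and end to catch drift. That leaves time for a repeat.

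Keep the mask money in reserve. If spreading is the problem, spend it on SU-8 wells around the sites. If jetting is still unreliable after two weeks, use it for liftoff instead: open the four sites in 15 to 20 µm of a resist such as AZ 4620, spin Nafion, dry gently, lift off in acetone and anneal afterwards. The wet coating is far thicker than the final film, and deep wells help isolate each pad as it dries. That suits chips still on a whole wafer, but the edges can tear and wells may hold extra liquid, so check edges and thickness on 400 µm test sites first. Avoid blanket coating and etching back, which exposes your bare controls to Nafion residue.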